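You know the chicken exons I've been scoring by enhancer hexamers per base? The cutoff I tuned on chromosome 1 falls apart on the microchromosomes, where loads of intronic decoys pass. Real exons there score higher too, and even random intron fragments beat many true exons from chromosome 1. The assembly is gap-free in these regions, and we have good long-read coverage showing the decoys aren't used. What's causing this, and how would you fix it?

Base composition is the likely cause. Chicken microchromosomes are more GC-rich than chromosome 1, so GC-rich enhancer hexamers occur more often by chance in exons and introns alike. Real exons tend to be richer in enhancers than their own flanks, while most decoys aren't. Plot intron fragment scores against GC to check: both chromosome groups should follow roughly one curve.

- Score (De − Di)/max(De, Di), or zero if both are zero. De is the fraction of the candidate covered by hexamers, ignoring 3 bases at each end. Di is the same for 100 intronic bases on each side, skipping 20 before the exon and 6 after, and excluding other exons.
- Where introns are too short, as is common on microchromosomes, use GC-matched intron fragments as the background.
- These settings are for human internal exons and may not suit chicken. Retune across both chromosome classes and test against your current score on held-out chromosomes, checking errors by GC bin.

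If a bias remains, match CpG content too. Separate cutoffs per GC bin make a simple fallback, and adding splice-site strength and the same contrast for silencers should remove more decoys.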